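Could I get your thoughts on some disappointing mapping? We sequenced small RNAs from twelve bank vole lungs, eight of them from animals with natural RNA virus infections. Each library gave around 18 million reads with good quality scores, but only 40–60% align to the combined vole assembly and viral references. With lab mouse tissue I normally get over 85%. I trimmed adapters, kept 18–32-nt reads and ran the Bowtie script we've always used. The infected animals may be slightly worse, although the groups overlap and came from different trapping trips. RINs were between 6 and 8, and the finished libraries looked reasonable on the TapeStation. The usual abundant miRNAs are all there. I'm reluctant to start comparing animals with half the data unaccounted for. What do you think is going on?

I suspect your mouse alignment settings are too strict for wild voles and their assembly. Bank vole lineages are diverse, and assemblies often lack the rDNA and other repeats that supply many small RNAs. Conserved miRNAs would map regardless. Degradation during field collection could add to this by producing more rRNA and tRNA fragments.

Start by collapsing the unmapped reads and running the top 100 from a few good and poor libraries through short-query BLAST. Also remap a million reads with -v 1 -k 1 --best, then -v 2 as a diagnostic. Check whether your script uses -m, because -m 1 discards every multimapper and could explain much of the loss alone.

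If the hits are rodent rRNA or tRNA, map first to those classes, including mitochondrial sequences and mature, end-processed tRNAs, borrowing from related rodents where necessary. If allowing mismatches rescues the reads, divergence or untemplated tailing is likely. Allow one mismatch, try trimming one or two 3′ bases, and use the assembly closest to your population.

The next possibility is RNA missing from your references altogether. Wild virus strains can differ enough to escape short-read alignment, and wild lungs carry bacteria, fungi and parasites. Assemble the leftovers with Velvet or SPAdes using short k-mers, around 15–21, search contigs with BLASTn and BLASTx, and remap to what you find. Viruses are unlikely to explain half of every library, especially in uninfected animals, but the right strain matters for your viral counts.

Plot mapping rate against RIN and trapping trip before attributing anything to infection. Include trip in the model where possible, though you can't separate the two if they coincide completely.

You don't need to reach 85%. If the missing reads are mostly structural RNA fragments, go ahead and compare animals, normalising within the miRNA counts rather than to total reads.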